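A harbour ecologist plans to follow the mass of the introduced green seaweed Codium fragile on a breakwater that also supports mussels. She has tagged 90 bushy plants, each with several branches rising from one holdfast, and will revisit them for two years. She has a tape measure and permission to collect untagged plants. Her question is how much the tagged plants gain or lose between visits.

She should measure length and the girth 2–3 cm above the holdfast, leaving the upper branches undisturbed.

**1. Why avoid the widest girth, even if it predicts clean weight best?**

Mussels settling among the branches would widen the bundle. With mass proportional to girth squared, an extra tenth reads as about a fifth more seaweed. Prising apart branches fastened by byssus risks tearing away the very growth she is tracking. A good calibration fit exposes neither hazard.

**2. How does she turn her readings into mass?**

She takes length (L) and basal girth (c) on around 200 untagged plants, using the same tape position and tension throughout. After collecting, cleaning and weighing them, she fits ln(mass) = a + b ln(L × c). Predictions are back-transformed with a bias correction.

**3. What does she give up, and what needs checking?**

She probably loses precision per plant in exchange for readings that stay comparable between visits. The advice is borrowed from sparse observations of Ascophyllum, so she should confirm that basal girth predicts Codium mass and that duplicate readings agree.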